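A cell biologist would naturally assume that a fluorescent marker for the lipid PI3P merely shows where it lies. Yet the marker also ties the lipid up, scattering the cell's recycling compartment while cargo export looks normal.

Likewise, the anaesthetic urethane lets physiologists record rhythms from a degenerating mouse retina, but slows those rhythms for unknown reasons. In both cases, the means of observing changes the living subject while delivering convincing data.

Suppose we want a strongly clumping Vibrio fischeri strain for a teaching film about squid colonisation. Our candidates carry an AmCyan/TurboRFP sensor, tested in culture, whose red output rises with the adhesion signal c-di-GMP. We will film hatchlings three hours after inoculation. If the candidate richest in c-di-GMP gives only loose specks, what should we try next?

Here too, the observing tool operates inside its subject, so it may alter the behaviour on display. The sensor corresponds to the marker or anaesthetic, and clumping to the compartment or rhythm, except that each strain sets its own dose. This sensor can break up a high-signal strain's aggregates in squid, probably through heavy reporter production, although the evidence is limited. We might discard our best candidate.

Next, give each candidate only constitutive GFP, a steadily produced label, and inoculate separate squid at matched doses. Choose and film the strain using those animals. Quote sensor readings only for strains whose aggregate size, number and compactness agree between versions. Where they disagree, both the sensor version's sizes and its signal are unreliable.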